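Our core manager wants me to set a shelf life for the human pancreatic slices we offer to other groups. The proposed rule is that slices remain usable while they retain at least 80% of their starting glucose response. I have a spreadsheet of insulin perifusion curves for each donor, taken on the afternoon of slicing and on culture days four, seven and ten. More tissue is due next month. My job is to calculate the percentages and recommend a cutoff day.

My denominator is probably too small. Slicing briefly suppresses glucose-stimulated secretion, apparently beyond routine washout, so these percentages could promise too long a shelf life. No established correction factor can rescue them.

For upcoming donors, I will measure the starting response after roughly 24 hours of recovery on oxygen-permeable dishes. Retention will be 100 times the later stimulation-index curve area divided by that donor's rested area. Because evidence for recovery is sparse, I will also run neighboring slices on cutting day to check the gap. The cutoff must wait for those data.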